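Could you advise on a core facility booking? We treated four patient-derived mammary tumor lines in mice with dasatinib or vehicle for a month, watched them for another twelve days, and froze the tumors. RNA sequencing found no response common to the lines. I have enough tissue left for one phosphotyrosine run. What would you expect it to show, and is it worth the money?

Weeks of dasatinib can leave xenografts with reduced phosphorylation for one to three weeks, long after plasma clearance and even without a shared transcriptional response. Book the run, and expect decreases on Src family kinases, substrates such as CDCP1, and other targets such as ephrin receptors.

Correct loading from the immunoprecipitation supernatant so that a widespread drop survives normalization. Compute log2(treated / mean vehicle) separately for each line and look for agreement, including in tumors that regrew. Support for this persistence is limited, so let your measurements establish its size.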